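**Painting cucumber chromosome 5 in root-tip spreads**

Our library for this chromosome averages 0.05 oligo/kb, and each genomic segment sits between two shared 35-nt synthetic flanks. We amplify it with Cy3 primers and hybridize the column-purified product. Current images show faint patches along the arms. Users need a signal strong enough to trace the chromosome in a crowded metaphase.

Faint patches arise when widely spaced probe strands carry one dye apiece. Both PCR strands hybridize, exposing four different flank sequences that can recruit more.

1. Order four secondary oligos with Cy3 at both ends, comprising each flank and its reverse complement. Ordering just two leaves half the sites unused.
2. Premix all four. Some may anneal to each other, but this does not cancel the benefit.
3. Denature the premix with the PCR product and hybridize them together overnight at 37°C. Each strand can then carry up to five dyes, without any single-strand preparation.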